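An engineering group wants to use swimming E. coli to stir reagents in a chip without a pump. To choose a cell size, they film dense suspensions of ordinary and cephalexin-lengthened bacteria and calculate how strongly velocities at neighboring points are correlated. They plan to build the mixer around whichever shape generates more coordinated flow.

Correlation averages over cell pairs. If a fraction p at some separation is stuck together, then

C = pC(stuck) + (1 − p)C(free).

Cephalexin elongation can strongly raise p through Antigen 43, so C alone cannot isolate shape. Dilute controls miss this because encounters are rare. We therefore need p near zero. Check dense samples for clumps and, if Antigen 43 is responsible, use Δflu for both lengths. Verify parental flow and chemotaxis in untreated mutants, and normal, dispersed swimming after elongation. At matched volume fraction, longer cells may then correlate equally or less.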